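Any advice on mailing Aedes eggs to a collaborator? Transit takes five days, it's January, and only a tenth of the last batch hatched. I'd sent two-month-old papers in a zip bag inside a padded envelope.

Cold in transit is the likeliest culprit, with older eggs and drying adding to the losses. Next time, I'd do this:

1. Use eggs one to three weeks old, kept moist for three days after laying so the embryos finish developing.
2. Bag the papers barely damp, since wet eggs can hatch early, inside a rigid container.
3. Pack them in a foam box with room-temperature gel packs. Send it overnight on a Monday, with any permits, for indoor collection. If five days is unavoidable, add a long-duration heat pack, separated from the eggs.
4. Have your collaborator hatch them in deoxygenated water with a little yeast at 27 °C, then dry and reflood any unhatched eggs.

Keep half as a backup and hatch some on arrival day. Good hatching at home points to transit or their hatching method.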